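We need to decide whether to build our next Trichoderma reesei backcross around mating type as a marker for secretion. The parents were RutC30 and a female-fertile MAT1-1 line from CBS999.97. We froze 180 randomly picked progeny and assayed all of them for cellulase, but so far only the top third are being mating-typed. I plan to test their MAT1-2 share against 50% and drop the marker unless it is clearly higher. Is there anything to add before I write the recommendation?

Type the other two thirds before deciding, because 50% is the wrong reference. RutC30's history of mutagenesis and rearrangement means its viable offspring need not segregate evenly, even when picked at random. With your parents, MAT1-2 is likely to be near a quarter overall. A top group well below half could therefore be enriched, and your rule would discard a real association. That baseline has limited support, so use your own collection.

1. Score all 180 against fertile testers of both types.
2. Calculate the overall MAT1-2 fraction, p, and its binomial interval.
3. Compare the top third with the remaining isolates using Fisher's exact test. An excess supports an association, though it does not show that mating type causes high secretion.
4. If you proceed, size isolations from the overall fraction. For k MAT1-2 strains at about 95% assurance, take the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5, then divide by your establishment rate.

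The backcross has different parents, so estimate its p afresh from 50–100 unselected isolates.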